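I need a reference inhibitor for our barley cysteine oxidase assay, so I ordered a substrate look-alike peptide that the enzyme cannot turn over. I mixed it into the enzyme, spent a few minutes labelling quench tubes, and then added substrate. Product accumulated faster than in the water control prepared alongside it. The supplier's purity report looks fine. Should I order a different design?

Retest this peptide by delivering it and the substrate in one addition before you replace it. Time alone with a mimic can speed up the related Arabidopsis enzyme PCO4 several-fold, enough to conceal inhibition, and your water control received no such exposure. Barley may differ, so repeat your original order alongside. For each order, divide the initial rate by its own water control. If the combined addition gives a ratio below one beyond control variation, confirm with a concentration series added that way. Treat stimulation after the wait as a separate observation.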